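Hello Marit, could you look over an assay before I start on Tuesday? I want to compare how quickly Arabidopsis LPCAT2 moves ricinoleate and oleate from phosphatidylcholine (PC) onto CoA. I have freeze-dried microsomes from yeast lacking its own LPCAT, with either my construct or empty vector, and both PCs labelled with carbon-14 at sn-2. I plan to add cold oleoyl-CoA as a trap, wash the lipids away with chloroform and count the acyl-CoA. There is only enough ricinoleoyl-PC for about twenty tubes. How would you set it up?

Your materials are right, but keep the chloroform, because that is where your ricinoleate product will be. With LPCAT2 in yeast microsomes, nearly all the ricinoleate released from PC appears as free acid, cold trap or not. Oleate comes back mainly as acyl-CoA. Your planned count would make ricinoleate look barely used when it is the preferred group. Yeast thioesterases probably cleave ricinoleoyl-CoA once it forms, though some direct release by a phospholipase is possible. Measuring both products covers either route.

Here is how I would run it.

1. Mix the two labelled PCs in equal molar amounts. Deliver 9 nmol in total, in benzene, to freeze-dried microsomes containing 43 µg protein, and evaporate the solvent. Prepare matching empty-vector tubes.
2. Add 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2. Incubate for an hour at 30 °C.
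3. Extract with acetic acid and chloroform/methanol. Save the chloroform, the aqueous phase and the denatured protein.
4. Run the chloroform phase on a thin-layer plate. Count free ricinoleic and oleic acids separately, clear of the remaining PC.
5. Wash the aqueous phase and protein with chloroform, then saponify, acidify and extract them. Separate and count the two fatty acids. These are your acyl-CoA values.
6. Convert counts to nanomoles using each substrate's specific activity. For each acyl group, add acyl-CoA to free acid, then subtract the same sum from the empty-vector tubes.

Expect only traces of intact ricinoleoyl-CoA, and don't take that for a failed reaction. On the totals, ricinoleate should come off several times faster than oleate.

There is no need to spend scarce substrate checking whether acyl-CoA alone would do, since it won't for this fatty acid in yeast. Work up both phases from your very first tube on Tuesday.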